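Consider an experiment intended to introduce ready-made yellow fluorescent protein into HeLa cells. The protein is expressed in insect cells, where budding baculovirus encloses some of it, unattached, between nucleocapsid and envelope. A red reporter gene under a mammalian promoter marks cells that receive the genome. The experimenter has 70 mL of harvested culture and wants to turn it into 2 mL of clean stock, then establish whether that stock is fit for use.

Genome delivery and protein delivery are separate properties of a baculovirus stock. The customary final filtration of a concentrate can severely reduce the second while barely affecting the first, so titration alone may approve a failed preparation. Envelope shearing is the likely but unconfirmed explanation.

Filtration therefore belongs before concentration. Clarify the harvest at 4,000 × g for 10 minutes and filter the dilute supernatant through 0.45 µm PVDF. Pellet two 35 mL portions in sterile tubes at 80,000 × g for 90 minutes. Gently take up each in 1 mL of ice-cold sterile PBS, pH 7.4, and dispense aseptically with no further filtration. Culture a sample, remaking the batch if anything grows.

Fitness is judged in recipient cells by flow cytometry, with yellow fluorescence read at 4–8 hours and red at 24 hours. Because losses cannot be predicted, any extra handling step should be tested on half of a stock against the untreated half, at equal, non-saturating transducing units per cell. Less yellow with unchanged red reveals lost cargo.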